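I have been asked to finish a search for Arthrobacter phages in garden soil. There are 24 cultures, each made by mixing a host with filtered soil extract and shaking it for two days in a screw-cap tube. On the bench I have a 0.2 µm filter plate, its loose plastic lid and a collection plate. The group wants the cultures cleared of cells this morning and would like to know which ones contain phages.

The filter plate and loose lid make me pause over whether I need adhesive PCR film. That matters when hosts incubate in the plate for hours or days with the membranes resting on a sample. Unsealed wells then lose liquid despite the reservoir, which depresses broth titres and can wipe out recovery from soft agar.

These cultures, though, did their growing in screw-cap tubes, with the extract already mixed in. Any amplification has happened. They will spend only minutes in the plate, and I want the liquid to leave through the bottom. The ordinary lid will do, and there is no reason to repeat the enrichment.

I will leave the underdrain attached, stack the filter plate on the collection plate, and load one culture per well, recording the positions. After balancing the centrifuge, I will spin at 2,000 × g for 10 minutes. Then I will spot dilutions of each filtrate on its own host, alongside a buffer control, and look for individual plaques. I can interpret those lawns in the normal way.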